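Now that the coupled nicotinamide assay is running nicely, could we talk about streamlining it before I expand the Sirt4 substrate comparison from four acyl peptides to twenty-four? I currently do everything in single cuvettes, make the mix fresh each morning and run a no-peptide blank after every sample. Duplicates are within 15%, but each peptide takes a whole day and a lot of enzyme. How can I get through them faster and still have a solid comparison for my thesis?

Move to a 96-well plate, screen all twenty-four peptides at two concentrations, and save full kinetics for the interesting few.

1. Scale down to 60 to 100 µL in half-area UV-transparent plates, assuming you read NAD(P)H at 340 nm. Keep your current concentrations and temperature, and read every 30 to 60 seconds.
2. Rerun your original four peptides first to check that rates agree with the cuvettes. Use nicotinamide standards, since the path length changes.
3. Freeze single-use aliquots of NAD+, peptides and one Sirt4 batch. Make one master mix daily, adding NAD(P)H and coupling enzymes fresh.
4. Replace the repeated blanks with three no-peptide wells per plate. Include a reference peptide on every plate to track drift, and test each peptide once without Sirt4.
5. Screen at about 50 and 500 µM peptide in duplicate on three separate days, roughly two plates a day. Prewarm, start with a multichannel pipette and shuffle positions between runs.
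6. Run eight-concentration curves on the best four to six. Check that doubling the coupling enzymes leaves your fastest rate unchanged.
7. For those hits and an acetyl control, quench wells 1:1 with 0.5% trifluoroacetic acid and quantify deacylated peptide by HPLC or LC-MS against standards. Hydroxymethylglutaryl peptides, and possibly others, can make Sirt4 hydrolyze NAD+ while staying modified, which no-peptide blanks miss. Before comparing kcat/Km, multiply each by its own ratio of product to nicotinamide (near 1 for acetyl), checking that it holds across times and concentrations. Report uncalibrated rates as nicotinamide release.

Use net peptide content for stock concentrations, since salts and water can distort the ranking. If you have no plate reader, or weak substrates disappear into its noise, use microcuvettes in a multicell changer.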